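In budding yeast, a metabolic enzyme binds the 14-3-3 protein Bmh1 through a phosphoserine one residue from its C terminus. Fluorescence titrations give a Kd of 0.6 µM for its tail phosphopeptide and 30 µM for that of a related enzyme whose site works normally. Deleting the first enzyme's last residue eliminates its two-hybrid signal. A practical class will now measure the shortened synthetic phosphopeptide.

Question 1. What Kd should the class anticipate?

Answer. They should anticipate roughly 2 to 15 µM, found by multiplying the parent's value by 3 to 25. The mutant may therefore outbind the functional relative. Support for this factor is narrow and comes from channel tails, so they should check it with about 10 nM labelled peptide and 1 nM to 100 µM Bmh1.

Question 2. Why does the two-hybrid result not justify predicting no binding?

Answer. Yeast must supply the phosphate, and the deletion may hinder that step too. At excess partner concentration P, occupancy is about f × P/(Kd + P), where f is the phosphorylated fraction. A smaller f and a moderately larger Kd can together silence the reporter. The synthetic peptide is fully phosphorylated.

Question 3. What else must be measured to explain the mutant?

Answer. Phosphorylation needs its own assay. The class should compare both versions in brief kinase reactions, then estimate cellular f on phosphate-affinity gels with phosphatase-treated and serine-to-alanine controls.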